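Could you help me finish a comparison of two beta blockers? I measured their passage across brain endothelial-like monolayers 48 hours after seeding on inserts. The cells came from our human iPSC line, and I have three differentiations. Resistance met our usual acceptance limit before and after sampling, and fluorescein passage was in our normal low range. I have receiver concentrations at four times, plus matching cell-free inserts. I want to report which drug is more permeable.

A hasty result would count the filter's resistance to diffusion as part of the cell barrier, understating permeability most for the faster drug. Your cell-free inserts let you correct that, and the ordinary analysis is all you need.

Sampling at 48 hours would worry me with cells derived from mouse embryonic stem cells, which take about a week to seal and give inflated, compressed values before then. Yours are human iPSC-derived, for which two days is a normal assay time, and your integrity checks support it. There is no reason to repeat the work on older cultures.

1. Convert receiver concentrations to cumulative amounts, allowing for withdrawn samples.
2. Fit the linear portion against time, and divide the slope by membrane area and starting donor concentration to obtain Papp.
3. Do the same for the empty inserts, then apply 1/Pe = 1/Papp − 1/Pblank.
4. Compare the drugs within each differentiation, treating differentiations as your replicates.

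Report the order as an in vitro ranking, since brain exposure needs confirmation in vivo.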